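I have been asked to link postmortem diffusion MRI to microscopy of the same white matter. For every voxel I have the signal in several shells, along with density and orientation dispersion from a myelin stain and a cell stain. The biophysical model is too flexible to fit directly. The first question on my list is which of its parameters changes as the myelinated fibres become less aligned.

I should regress each shell's mean and anisotropy on all the centred stain metrics at once, with an intercept, before matching slopes to simulated parameter changes. Poorly aligned tissue is often myelin-poor. Used alone, dispersion would pick up density's slight effect on the spherical mean, the very feature that distinguishes reduced axonal fraction from fanning. I would expect a confident but misleading verdict of extra-axonal replacement. I'll check the correlation, compare the joint and separate winners, and accept pure dispersion only if the adjusted means stay level.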